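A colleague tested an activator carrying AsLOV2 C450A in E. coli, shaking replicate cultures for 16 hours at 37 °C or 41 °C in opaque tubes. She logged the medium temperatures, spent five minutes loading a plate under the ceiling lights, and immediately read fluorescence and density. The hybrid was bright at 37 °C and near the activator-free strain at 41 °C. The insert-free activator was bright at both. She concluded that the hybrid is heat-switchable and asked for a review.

Her reading is sound. Light becomes a concern for C450A when cultures are illuminated for hours, as with an overnight blue exposure of around 6 W/m². That can turn off the active condition and mask a temperature response. These cultures grew in opaque tubes and saw room light for only five minutes at the end. The mutation should protect against such handling, and the reporter had already accumulated by then.

The ordinary analysis therefore applies.

1. Subtract the medium blanks and divide each well's fluorescence by its density. Cultures can grow differently at the two temperatures, and this keeps a lower cell count from passing as repression.

2. Average the normalized values for each strain and temperature, retaining the spread among independent cultures so that readers can judge reproducibility.

3. Divide the hybrid's value at 37 °C by its value at 41 °C. This is the fold repression, and it needs no adjustment for the time on the bench.

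4. Calculate the same ratio for the insert-free activator. It stayed bright at both temperatures, so general heat damage to the reporter or activator does not explain the hybrid's drop.

5. Show the activator-free strain beside the hybrid. The warm hybrid lies near this background, which indicates nearly complete shutoff. It also means that background limits the size of the ratio she can measure.

6. Report the logged medium temperatures along with the incubation time and tube type. These switches respond to a few degrees, so anyone repeating the work will need the actual values.

She can go ahead and describe the hybrid as active at 37 °C and repressed at 41 °C under these conditions. There is no reason to repeat the experiment or to load future plates in a darkroom.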